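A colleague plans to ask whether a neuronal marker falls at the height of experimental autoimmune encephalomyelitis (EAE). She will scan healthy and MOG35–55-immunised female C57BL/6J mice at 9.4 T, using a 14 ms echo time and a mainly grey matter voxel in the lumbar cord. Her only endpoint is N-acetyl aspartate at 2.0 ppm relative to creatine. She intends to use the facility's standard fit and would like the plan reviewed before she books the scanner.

Her endpoint lies at 2.0 ppm, well away from the ambiguous signal at 3.56 ppm. That signal causes trouble when it is read as myo-inositol, and hence gliosis, because lumbar cord contains abundant overlapping glycine whose fitted level rises at peak EAE. Such a question would require fitting both compounds and reporting their sum if they proved inseparable.

How that peak is divided has no bearing on her comparison of N-acetyl aspartate with creatine. She should book the scanner, run the standard fit with her usual quality checks, and compare the ratios as planned.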